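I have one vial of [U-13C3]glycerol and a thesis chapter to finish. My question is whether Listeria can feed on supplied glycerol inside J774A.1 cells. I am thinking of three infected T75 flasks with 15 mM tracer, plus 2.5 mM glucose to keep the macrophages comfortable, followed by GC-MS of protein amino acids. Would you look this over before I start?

Please don't spend your vial on that mixture. It gives no label in either macrophage or bacterial amino acids, and your chapter could end up denying an ability that Listeria has. Why it happens is unsettled, but you can get a clear signal by confining glucose to the growth phase.

Let your three flasks grow in glucose-containing medium for three days. When the inoculum is ready, rinse them and add glucose-free RPMI with 20 mM [U-13C3]glycerol, then infect. Make sure no later solution brings glucose back. Collect the cells after six hours and analyse bacterial protein apart from host protein.

Under these conditions, bacterial alanine carries something like 10% excess 13C, considerably more than the host's. I am giving you a recipe that works, rather than the outcome of a controlled test in which only glucose changed.

Your concern for the macrophages is justified, so measure their viability instead of trusting six hours to be safe. Since withdrawal may increase reliance on glycerol, word your chapter's claim as "glycerol use by Listeria in glucose-deprived J774A.1 cells."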